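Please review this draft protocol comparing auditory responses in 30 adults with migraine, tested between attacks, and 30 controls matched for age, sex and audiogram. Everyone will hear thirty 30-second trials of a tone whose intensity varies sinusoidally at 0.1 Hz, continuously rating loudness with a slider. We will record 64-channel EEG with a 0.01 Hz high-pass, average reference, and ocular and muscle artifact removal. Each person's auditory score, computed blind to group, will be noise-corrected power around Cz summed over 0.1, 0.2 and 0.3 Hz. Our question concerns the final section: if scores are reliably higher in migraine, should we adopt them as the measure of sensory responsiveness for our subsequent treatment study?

I have fifteen minutes of data per person, covering ninety stimulus cycles, and each trial puts 0.1, 0.2 and 0.3 Hz on exact frequency bins. The 0.01 Hz high-pass preserves those frequencies. Sweat and electrode drift are large there, but noise correction should handle much of what is unrelated to the stimulus. Audiogram matching addresses hearing differences, and blinding protects the scoring.

The sound does more than drive auditory cortex, however. Each participant tracks it and moves a slider in time with it. Slider position follows 0.1 Hz, movement speed peaks twice per cycle at 0.2 Hz, and asymmetric tracking adds further harmonics. Motor preparation, somatosensory feedback and anticipation all generate slow potentials near Cz. They therefore land at the same electrodes and frequencies as the intended signal.

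Would anything remove them? Ocular and muscle cleaning will leave them, since they are real cortical activity. Noise correction will retain them because they are locked to the stimulus, and average referencing does not separate the sources. They might cancel between groups, but I have no grounds to assume so. People with migraine may find the loud phase more aversive, anticipate it more strongly or move the slider further. Even matching slider traces would not establish equal preparation or effort.

A reliable group difference could thus arise with identical auditory responses. In the treatment study, a drug that causes sedation or slows movement could then lower the score and appear to normalise sensory responsiveness.

I would not adopt the score on that result alone, because the risk of measuring the tracking task is built into the design. I would add counterbalanced blocks with the same sound and no slider, collecting ratings afterwards, and carry that listening-only score into the treatment study only if the migraine difference persists there.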